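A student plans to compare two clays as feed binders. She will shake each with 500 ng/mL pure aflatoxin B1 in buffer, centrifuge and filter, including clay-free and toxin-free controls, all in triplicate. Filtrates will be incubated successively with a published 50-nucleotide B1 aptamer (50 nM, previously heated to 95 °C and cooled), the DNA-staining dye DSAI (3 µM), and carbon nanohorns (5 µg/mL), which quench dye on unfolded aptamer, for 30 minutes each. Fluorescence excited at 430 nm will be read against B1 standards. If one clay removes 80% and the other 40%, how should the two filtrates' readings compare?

I'll begin with what remains in solution: 80% removal leaves 100 ng/mL, and 40% removal leaves 300 ng/mL. Toxin folds the aptamer and protects its dye from the nanohorns, so more remaining toxin should mean more light.

Could related aflatoxins trigger the aptamer? They might in contaminated feed, but she is adding pure B1 to buffer. The clays would have to supply a substantial amount of another toxin, which is unlikely and would appear in her toxin-free controls.

Next I wonder what else the clay and filter do. Fine clay particles could bind the cationic dye and light it up, released cations could alter aptamer folding, and the membrane or tubes could retain toxin. Centrifuging and filtering should remove most particles, and whatever remains would have to mimic a 200 ng/mL difference to reverse the ranking. Her toxin-free clay controls would expose a background that large. Filter losses should affect both filtrates similarly, and the clay-free control measures them.

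Finally, I consider saturation, since the filtrates contain roughly 320 and 960 nM toxin before assay dilution, against 50 nM aptamer. That excess doesn't itself establish a plateau, because toxin binding competes with adsorption of the aptamer to the nanohorns, and bound dye may also weaken its affinity. Some compression is plausible, and her standards will show whether dilution is needed.

I expect the clay removing 80% to give the dimmer filtrate, reading about 100 ng/mL, and the clay removing 40% to give the brighter one, reading about 300 ng/mL. The threefold difference applies to the calibrated concentrations, while the raw fluorescence ratio will probably be smaller because of background and curvature.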